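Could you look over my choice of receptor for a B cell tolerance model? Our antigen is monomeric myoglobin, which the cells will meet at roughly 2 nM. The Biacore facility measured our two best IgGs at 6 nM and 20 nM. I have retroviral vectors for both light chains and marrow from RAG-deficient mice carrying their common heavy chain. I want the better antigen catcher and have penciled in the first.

Normally one takes the lower KD, but that number describes soluble IgG, and the order can flip on B cells despite matched expression. How often is unknown, so test both.

Transduce each light chain into your marrow cultures, include a nonbinding control, and compare cells within one narrow window of Fab-stained surface immunoglobulin. Titrate myoglobin to saturation with identically timed washes. After subtracting background, calculate occupancy as signal at 2 nM divided by signal at saturation. Also chase labeled myoglobin with excess unlabeled protein to obtain half-lives. Choose on occupancy, backed by retention, even if Biacore disagrees.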